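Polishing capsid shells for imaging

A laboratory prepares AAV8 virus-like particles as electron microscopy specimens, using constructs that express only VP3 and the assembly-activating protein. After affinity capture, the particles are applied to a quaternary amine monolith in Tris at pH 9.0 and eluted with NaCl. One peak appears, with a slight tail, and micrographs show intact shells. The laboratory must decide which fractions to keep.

A lone AAV8 peak can be misleading when some capsids display the negatively charged N-terminus of VP1. Such particles largely merge with the main population in magnesium-free buffer, whereas 10 mM MgCl₂ resolves them as a later peak. These shells, however, are built entirely from VP3. They have no VP1-unique region to expose, so there is no reason to screen magnesium in search of that population. Ordinary pooling is appropriate. Keep the central fractions, trim the tail, neutralize promptly, and confirm purity on a protein gel.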